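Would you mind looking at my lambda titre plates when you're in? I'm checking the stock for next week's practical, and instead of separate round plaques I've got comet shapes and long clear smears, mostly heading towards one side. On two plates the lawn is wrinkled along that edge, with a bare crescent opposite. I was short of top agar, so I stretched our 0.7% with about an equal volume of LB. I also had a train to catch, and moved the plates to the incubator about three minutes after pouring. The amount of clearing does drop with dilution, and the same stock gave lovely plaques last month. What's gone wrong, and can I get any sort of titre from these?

From your description, the top agar was too weak and hadn't set when you moved the plates. Diluting it gave you about 0.35%, which barely gels, and three minutes is short even at full strength. The layer slid, wrinkling at one edge and leaving the bare crescent opposite, while moving liquid carried phage from developing plaques into comets and smears. Wet plates or condensation would add to that. Your stock is very likely fine, given that clearing follows dilution.

You may get a rough titre. Choose a plate with an intact lawn and separate comets, and count each head as one plaque, ignoring the tail. Divide by the volume plated in mL and by the dilution, so 40 comets from 0.1 mL of a millionfold dilution gives 4 × 10⁸ PFU/mL. Leave out the two slipped plates and any with merged smears, and trust it only to an order of magnitude.

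I'd repeat it before the practical, as it only takes a night. Use fresh 0.7% top agar with 10 mM magnesium sulphate, held at about 48°C. Adsorb 100 µL of each dilution to 100 µL of host, grown with 0.2% maltose, for 15 to 20 minutes at 37°C. Add 3 mL of top agar and pour onto warm, surface-dry plates. Leave them level for 15 to 20 minutes, then incubate inverted at 37°C. Duplicates of three dilutions around your estimate, or last month's titre, plus a host-only plate will do.

If top agar is still short, pour one full-strength lawn and spot 5 to 10 µL of each tenfold dilution on it, letting the spots dry completely before moving the plate. That will be close enough to choose the class dilutions.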